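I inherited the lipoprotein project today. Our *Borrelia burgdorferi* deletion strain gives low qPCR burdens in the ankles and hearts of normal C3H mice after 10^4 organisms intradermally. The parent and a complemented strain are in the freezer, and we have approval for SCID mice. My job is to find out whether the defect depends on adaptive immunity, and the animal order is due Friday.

My instinct is to copy the existing dose, but what would a tie tell me? SCID mice might let a poor colonizer catch up, and I would credit immune evasion for what could be an attachment problem. Dropping the inoculum just tenfold can uncover a gap of tens to hundreds of times. Support for that is slim, and a burden ceiling is only the likely explanation, so I need my own pilot.

I will order enough SCID mice to try parent and mutant at both 10^3 and 10^4. If they separate where the parent infects reliably and sits well above detection, I will repeat that dose in about ten fresh mice per group, adding the complemented strain. Both doses go in the report.

A confirmed gap would establish a function independent of adaptive immunity, while leaving room for evasion too. To measure immunity's contribution, I would need normal mice at matching doses. If the strains stay tied, I will go down toward the parent's infectious threshold. I will also sample inoculation sites in normal mice on day three, since a deficit that early would precede adaptive responses.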